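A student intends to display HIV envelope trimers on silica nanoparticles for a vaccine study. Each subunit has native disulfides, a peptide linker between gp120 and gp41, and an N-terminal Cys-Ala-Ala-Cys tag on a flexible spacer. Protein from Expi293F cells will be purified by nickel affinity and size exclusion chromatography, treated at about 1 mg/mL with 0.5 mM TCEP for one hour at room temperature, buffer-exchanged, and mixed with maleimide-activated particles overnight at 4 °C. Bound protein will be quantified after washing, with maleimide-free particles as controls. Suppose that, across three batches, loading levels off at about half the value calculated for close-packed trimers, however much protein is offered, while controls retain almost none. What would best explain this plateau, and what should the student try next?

The near-empty controls suggest that retention depends on the maleimides, so the question is why covalent attachment stops while there is apparently room left. A trimer lands at a random position and, once bonded, cannot slide along to make space. Eventually every remaining gap is too small for another. For discs, this random sequential adsorption jams at about 55% of the surface, or about 60% of hexagonal close packing. Glycans and movement on the spacer can enlarge the effective footprint, so half the calculated value is about what we should expect.

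The TCEP could open structural disulfides as well as the tag, producing damaged or aggregated protein. However, this is a mild treatment without denaturant, the exposed tag should react much faster than buried bonds, and the linker keeps gp120 attached to gp41. If only some of the protein remained able to couple, offering more would compensate. To set the plateau, damage would have to roughly double the footprint of most bound molecules, which is unlikely, although subtler epitope damage is worth checking.

Maleimides could also be lost to hydrolysis or residual TCEP. But hydrolysis is slow in the cold near neutral pH, buffer exchange removes most TCEP, and each trimer's footprint normally covers many reactive groups. Nearly all would have to disappear before they became limiting.

The best explanation is therefore a surface that is full for random, irreversible attachment. The student could confirm this by increasing maleimide density, which should barely move the plateau, and looking for an evenly scattered monolayer by electron microscopy. Size exclusion after reduction and binding of a trimer-specific antibody such as PGT145 would check integrity. If those look good, I would use the lowest protein input that saturates and proceed. Substantially denser packing would require attachment that allows rearrangement, such as a fluid lipid coating, and could reduce antibody access.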